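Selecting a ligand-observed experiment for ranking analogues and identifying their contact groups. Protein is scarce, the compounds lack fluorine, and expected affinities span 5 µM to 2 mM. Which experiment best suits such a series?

STD NMR is the best fit, because it needs little unlabeled protein and shows which ligand protons lie closest to it. Use competition for ranking, since raw STD intensity also depends on exchange rate, and your tightest binders may give deceptively weak signals.

1. Prepare 5 to 10 µM protein with 0.5 to 1 mM ligand in deuterated buffer, using 3 mm tubes to save material. Keep DMSO constant.
2. Screen with 2 s saturation near −0.5 ppm and a reference at 40 ppm. Include ligand-only controls to catch aggregation or direct irradiation.
3. Map contacts using saturation times from 0.5 to 4 s, normalizing initial slopes to the strongest proton in each compound. Before normalizing, compare the off-resonance spectrum with the ligand-only control, since exchange can broaden a contacting proton until its STD vanishes. If particular protons broaden severely only with protein, treat them as probable contacts and map that compound qualitatively.
4. Choose a reporter with a resolved signal and a known Kd of a few hundred micromolar. Titrate each analogue against it and convert the loss of reporter STD into Ki, assuming a shared site. Allow for ligand depletion with the tightest compounds, and expect the weakest to need several millimolar.

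WaterLOGSY is a useful alternative for detecting weak binding with little protein, although its contact information is less direct. A CPMG reporter assay also ranks well if STD is faint. If the strongest analogues cannot be separated by competition, SPR can resolve them with very little protein.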